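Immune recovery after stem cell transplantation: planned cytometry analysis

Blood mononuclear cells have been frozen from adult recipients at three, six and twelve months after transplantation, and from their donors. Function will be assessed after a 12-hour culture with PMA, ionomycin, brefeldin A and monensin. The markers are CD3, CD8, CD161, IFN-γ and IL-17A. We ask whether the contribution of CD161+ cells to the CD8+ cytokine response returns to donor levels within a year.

The key design choice is to treat CD161 as part of the intracellular stain. Strong activation removes much of it from the membrane, apparently by internalization. A surface measurement would therefore understate its contribution in donors and recipients alike, and we cannot assume that the errors would cancel. We will use clone DX12, which can detect some of the lost signal after fixation and permeabilization.

**Pilot.** Support for this approach is thin, so spare vials from a few participants will first be divided into stimulated and unstimulated portions. Each will be stained for CD161 both ways in separate tubes, before fixation and after permeabilization. For each order we will calculate:

Retention = stimulated CD161+ frequency / unstimulated CD161+ frequency.

Intracellular staining should move retention toward one. Otherwise, we will assess cell death and shorten the culture. Unstimulated values should be similar between orders. We will investigate a decrease as possible epitope damage, and an increase as background or preexisting internal protein.

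**Main run.** Every specimen will have a matched unstimulated reference. Viability labeling comes first, then surface CD3 and CD8, then fixation and permeabilization in Foxp3/transcription factor buffers, then Fc blocking. Antibodies to CD161, IFN-γ and IL-17A go in together for 30 minutes at 4°C in permeabilization buffer. Two washes in this buffer precede acquisition. Any substitute clone or buffer requires its own validation.

**Calculation.** Thresholds will come from permeabilized fluorescence-minus-one controls, with CD161-negative cells in each tube serving as a specificity check. At each visit, and for each cytokine, we will divide CD161+ CD8+ producers by all CD8+ producers and compare the result with the donor's.

**Interpretation.** Values represent surface and intracellular CD161 together. They may still be underestimates, and they cannot separate internalized from newly synthesized, trapped protein. Establishing the phenotype before culture would require presorted cells.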